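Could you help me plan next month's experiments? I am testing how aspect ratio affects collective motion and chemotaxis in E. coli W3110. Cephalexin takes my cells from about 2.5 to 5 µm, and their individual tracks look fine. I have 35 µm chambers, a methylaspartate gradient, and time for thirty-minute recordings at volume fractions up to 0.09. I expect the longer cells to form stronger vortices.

Start by holding both cultures at 0.09 for thirty minutes and looking for clusters. Cephalexin can markedly increase Antigen 43 autoaggregation despite good individual tracks, so your comparison could mix stickiness with aspect ratio.

If that adhesin drives clustering, run everything in Δflu. First show that, untreated, it swirls and chemotaxes like W3110, and that, elongated, it swims normally without clustering. Then compare lengths at identical volume fractions.

Be prepared for longer cells to give weaker or equal collective motion once adhesion is excluded. The evidence for that is narrow, so let your density series decide.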